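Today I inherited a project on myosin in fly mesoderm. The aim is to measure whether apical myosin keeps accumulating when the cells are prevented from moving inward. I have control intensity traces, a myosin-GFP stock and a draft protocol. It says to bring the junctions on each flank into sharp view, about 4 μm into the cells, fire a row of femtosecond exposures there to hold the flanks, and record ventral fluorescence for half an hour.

That 4 μm is what worries me. Anchors made 2–5 μm below the tissue surface hold at first and then come loose, so my late myosin readings could come from freely invaginating cells. I will move the firing plane out to where the epithelium meets the vitelline membrane, and stay on that boundary along both rows. Anchors placed there should last through invagination. The rule is experience-based and gives no release time, so I will watch both flanks throughout and end each trace if either starts moving ventrally.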